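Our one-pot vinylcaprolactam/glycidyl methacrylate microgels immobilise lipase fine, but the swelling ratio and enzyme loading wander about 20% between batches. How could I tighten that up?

I'd start by feeding in the glycidyl methacrylate. It reacts much faster than vinylcaprolactam, so in one pot it forms an epoxide-rich core, and small differences in nucleation change both swelling and how many epoxides the lipase can reach. Start about five minutes after clouding and feed over 30 to 60 minutes, with half the crosslinker fed alongside. Expect your average values to shift. If it must stay one-pot, fix the time between adding monomer and initiator, along with purge time, stirring and internal temperature.

The next suspect is variable hydrolysis of epoxides and vinylcaprolactam. Buffer near pH 7, keep heating and purification times identical, store cold and couple at the same particle age. Inhibitor and ageing initiator also matter, so pass the methacrylate through basic alumina and make initiator solution fresh. Logging the time to clouding is a free check on both.

Before changing anything, run swelling and loading in triplicate on one batch, using one lipase stock and measured dry mass. If that scatters nearly as much, fix the assay or coupling first. Lipase adsorbs strongly, so wash with dilute Triton X-100 and use a detergent-compatible protein assay to count only covalent loading.

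Judge the new procedure on three batches. Around 10% is a reasonable target, and beyond that I'd pool batches and dose by activity.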